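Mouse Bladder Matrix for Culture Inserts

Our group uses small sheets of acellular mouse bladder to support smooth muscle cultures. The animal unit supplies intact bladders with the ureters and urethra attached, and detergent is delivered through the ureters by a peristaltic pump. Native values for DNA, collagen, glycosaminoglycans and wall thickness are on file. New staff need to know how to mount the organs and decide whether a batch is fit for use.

1. Freeze at −80°C for at least 24 hours and thaw at room temperature to help rupture cells.
2. **Remove the apex before connecting the ureters.** This step matters most. Urethral drainage lets the organ fill, which looks helpful for penetration but, in rat bladders, leaves more DNA in a thinner, depleted wall.
3. Start the pump slowly. Clear or enlarge the opening whenever liquid collects, because a blocked outlet lets the bladder fill again.
4. Pilot the schedule, since the rat settings are unvalidated in mice. Those settings are 3 ml/min, with 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours and water for 24 hours.
5. Stain with DAPI and compare matrix content and thickness with the native records. If a thin wall retains nuclei, inspect the outlet first, as longer SDS treatment costs a filled bladder more matrix.
6. Accept batches with no nuclei, near-native matrix, a noncytotoxic extract and DNA under 50 ng/mg of dry tissue. Using wet weight would make DNA look misleadingly low.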